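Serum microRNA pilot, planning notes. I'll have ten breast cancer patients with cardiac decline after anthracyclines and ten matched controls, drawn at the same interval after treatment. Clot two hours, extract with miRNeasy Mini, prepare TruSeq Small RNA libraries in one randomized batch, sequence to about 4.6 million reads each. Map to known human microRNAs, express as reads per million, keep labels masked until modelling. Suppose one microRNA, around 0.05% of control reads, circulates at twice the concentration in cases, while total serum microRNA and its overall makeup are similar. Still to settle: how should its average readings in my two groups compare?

A 0.05% share is 500 reads per million. Even if only a tenth of my reads map to microRNAs, that gives roughly 230 counts per control, so counting noise is small. TruSeq ligation favours some sequences over others, which could distort its apparent abundance, but the same sequence meets the same bias in both groups, so this cancels in the ratio. With the overall pool similar, doubling such a minor species barely moves the denominator. Differences between patients will scatter the observed ratio with only ten per group. Cases should average about twice the control reading, roughly 1,000 versus 500 reads per million.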